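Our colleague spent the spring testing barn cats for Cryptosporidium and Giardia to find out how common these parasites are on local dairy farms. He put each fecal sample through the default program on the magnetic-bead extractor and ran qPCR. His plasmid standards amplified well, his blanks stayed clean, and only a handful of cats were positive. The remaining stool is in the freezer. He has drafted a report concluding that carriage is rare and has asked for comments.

Most people would trust the kit and count the positives, as he did. However, clean standards contain no feces. Nearly all directly extracted cat stools can inhibit PCR, so his estimate may be too low.

He should re-extract after a solvent wash, which can recover three to four cycles. In a hood, he should combine 100 mg of homogenized stool with 1 mL of chloroform:methanol (2:1 by volume) in a compatible tube, mix hard for 30 seconds, vortex for 10, and centrifuge at 2,000 rpm for 5 minutes. Both liquids go into halogenated waste. All solids, interface included, are dried at 40°C for 10 minutes or until the solvent is gone, then enter the kit.

DNA should mostly stay in those solids, but performance after freezing is unestablished. He should therefore pilot split samples, checking that his positives appear no later and that added control DNA amplifies closer to its same-run Ct in water. Any washed extract still over three cycles behind water needs dilution or repurification before it counts as negative.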